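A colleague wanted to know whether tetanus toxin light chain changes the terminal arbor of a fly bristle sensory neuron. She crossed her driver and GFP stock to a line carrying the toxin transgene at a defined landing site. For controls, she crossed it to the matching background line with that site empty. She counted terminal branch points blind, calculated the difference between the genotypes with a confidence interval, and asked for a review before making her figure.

Her analysis can stand. The thing to check in these experiments is what the control flies express. When they make IMPTNT-V, the supposedly inactive toxin, their own branching may shift slightly, and a small effect of active toxin can be lost in the comparison. A reporter-only group is then needed to reveal the shift.

Here the landing site is empty, so the controls make GFP and no toxin protein. They already provide the proper baseline. She should plot both groups and report the difference and interval as calculated.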